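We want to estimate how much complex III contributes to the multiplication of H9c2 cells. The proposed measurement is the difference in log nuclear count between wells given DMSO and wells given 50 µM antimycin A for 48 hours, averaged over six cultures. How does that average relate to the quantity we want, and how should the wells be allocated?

Allocate the wells across several antimycin A lots from different suppliers, side by side in one serum batch. The reason follows from how each reading arises.

Write the growth deficit for lot j in culture i as

d(i,j) = T + L(j) + e(i,j).

Here T is the effect of fully and selectively inhibiting complex III, L(j) is that lot's departure from it, and e is noise. Averaging n cultures shrinks the noise by √n, but with one vial the mean converges on T + L(j).

L is too large to ignore. Under these conditions some lots arrest H9c2 cells, whereas others leave proliferation largely intact.

Subtracting the means for two lots cancels T and estimates L(1) − L(2), exposing lot dependence whatever produces it. Pooling lots does not recover T, because their departures need not average to zero. An arresting minority might be the material that inhibits most completely.

So give every lot and DMSO four wells per culture, and report a separate deficit for each lot before assigning any of it to complex III.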